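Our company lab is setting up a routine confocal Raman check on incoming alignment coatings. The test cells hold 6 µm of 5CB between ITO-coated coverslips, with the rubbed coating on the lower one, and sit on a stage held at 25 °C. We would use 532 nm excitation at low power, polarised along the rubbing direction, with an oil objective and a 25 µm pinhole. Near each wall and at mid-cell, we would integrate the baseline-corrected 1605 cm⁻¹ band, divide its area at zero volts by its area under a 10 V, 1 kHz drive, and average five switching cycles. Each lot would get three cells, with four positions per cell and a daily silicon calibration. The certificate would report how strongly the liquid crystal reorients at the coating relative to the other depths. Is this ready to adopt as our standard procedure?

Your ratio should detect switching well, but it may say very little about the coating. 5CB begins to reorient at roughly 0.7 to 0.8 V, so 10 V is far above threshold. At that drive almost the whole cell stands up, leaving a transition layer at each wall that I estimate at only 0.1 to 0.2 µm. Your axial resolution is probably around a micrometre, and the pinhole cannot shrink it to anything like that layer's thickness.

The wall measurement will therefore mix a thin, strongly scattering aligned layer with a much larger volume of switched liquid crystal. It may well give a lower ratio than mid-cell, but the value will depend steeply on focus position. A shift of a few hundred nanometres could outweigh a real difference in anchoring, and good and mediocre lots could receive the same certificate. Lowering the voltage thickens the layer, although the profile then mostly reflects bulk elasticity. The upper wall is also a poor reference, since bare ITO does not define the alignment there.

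The ratio also assumes that voltage changes only the molecular orientation, so what else changes when the cell switches? The index seen by your laser falls from about 1.7 to about 1.53, moving and reshaping the focus by an amount that depends on depth. Collected signal can then change differently at each position even if reorientation is identical. Neither repeats nor silicon calibration would expose this.

You need an internal reference that shares the focal volume without responding to orientation. Reasoning cannot name the band, but limited experimental evidence in 5CB suggests that 625 cm⁻¹ is suitable. Check once that it stays constant as you rotate the polarisation on an aligned, untwisted cell.

Revise the procedure before adopting it. At every depth, calculate the 1605/625 area ratio at zero volts and divide it by the same ratio under drive. Report a difference between depths only if it survives this correction beyond the noise, and word it as a focal-volume average, since the thin surface layer remains unresolved.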